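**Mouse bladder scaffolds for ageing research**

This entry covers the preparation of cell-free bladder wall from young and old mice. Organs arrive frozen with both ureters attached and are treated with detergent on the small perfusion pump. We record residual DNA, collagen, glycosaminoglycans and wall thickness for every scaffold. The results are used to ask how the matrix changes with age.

Each reading arises from the animal's original tissue and from what perfusion does to it. When fluid must leave through the urethra, the bladder can fill. In rats, this thins the wall, removes much of the matrix and leaves at least twice the DNA that free drainage does. Such damage could be mistaken for ageing.

1. **Snip off the apex before connecting the ureters.** This matters most, because it lets fluid leave without distending the wall.
2. **Start slowly with water and watch the organ.** Clear or extend the cut if liquid gathers, since a small opening can still restrict flow.
3. **Pilot the detergent schedule on spare organs.** Rat bladders receive 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and deionized water for 24 hours at 3 ml/min. These settings are unproven in mice.
4. **Include native tissue of each age, and measure dry weights.** This separates biological differences from processing losses and hydration.
5. **Recheck drainage if a thin wall still stains with DAPI.** Extra SDS in a filled bladder mainly costs glycosaminoglycans.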